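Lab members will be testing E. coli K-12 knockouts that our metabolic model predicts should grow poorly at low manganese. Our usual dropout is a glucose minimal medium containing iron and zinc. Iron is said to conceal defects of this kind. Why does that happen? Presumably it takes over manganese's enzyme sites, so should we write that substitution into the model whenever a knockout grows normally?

Iron at 1 µM does reverse the defect of Staphylococcus aureus ΔrsaC in medium lacking manganese, iron and zinc. Enzyme substitution is plausible, but rescue does not demonstrate it: the defect could instead require two shortages, one of which iron ends. Nor does that mutant settle what K-12 will do.

1. Prepare a base without all three metals, since the usual dropout might conceal a correct prediction.
2. Preculture parent and knockouts in it overnight and dilute 1:100 to limit carryover.
3. Compare them in base, in each metal alone at 1 µM, and in the usual dropout, to identify what rescues.
4. Work without iron if a manganese-rescued defect shrinks with iron or the usual dropout. Keep those candidates, as rescue by iron does not exclude a manganese role.
5. Check specificity, since several metals are missing. Under calprotectin in defined medium, look for a worsened defect against an importer-deficient parent and a stronger manganese-starvation reporter signal.

Record iron rescue as a growth phenotype, and leave the model's cofactor assignments unchanged.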